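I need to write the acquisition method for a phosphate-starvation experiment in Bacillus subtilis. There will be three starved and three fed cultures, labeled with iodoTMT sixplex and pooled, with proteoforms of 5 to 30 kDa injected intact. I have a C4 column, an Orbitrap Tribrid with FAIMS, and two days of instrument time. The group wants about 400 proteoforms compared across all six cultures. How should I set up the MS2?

Each precursor has to answer two questions, what it is and how much each sample contributed, through different products. Whenever products have different thresholds, optimizing for the most visible one can starve the other without any obvious sign of failure. The search engine will reward me for backbone fragments, whereas the group needs reporters. If I tune for identifications, I could pass 400 names easily and still fall well short of 400 comparisons.

Which product is harder to make is something I have to know, and for intact iodoTMT proteoforms it's the reporter, by a wide margin. Peptide-style stepped HCD at 30/40/50% completes all six channels for roughly a quarter of cysteine-containing identifications, even when its ratios are accurate. Giving each question its own scan roughly doubles the number quantified, though completeness only gets to about 60%.

I'll therefore isolate at 2 m/z, step the FAIMS voltages, and acquire both 25% CID for identification and 80% HCD for reporters. With around 40% of identifications containing cysteine, I need 400 ÷ (0.4 × 0.6), or about 1,700 identifications. I'll measure both fractions on the first injection and recalculate before committing the remaining time.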